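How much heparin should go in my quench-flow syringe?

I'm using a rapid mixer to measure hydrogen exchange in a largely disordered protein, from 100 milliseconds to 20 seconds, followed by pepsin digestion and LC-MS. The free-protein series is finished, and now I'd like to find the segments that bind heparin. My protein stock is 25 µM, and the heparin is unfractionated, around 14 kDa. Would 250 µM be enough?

Try 5 µM (0.07 mg/mL), which gives five proteins per chain. Long heparin recruits multiple proteins, so even matching their concentration can spread protection everywhere and wreck coverage. Faster mixing won't fix that, although your short times suit the early protection that limiting heparin can reveal.

Run 12.5 µM and zero alongside, all with deuterium. Keep the lowest dose that repeatedly protects distinct segments without losing peptides. Go down if everything is protected, and creep upward if nothing is. Success varies between labs, so test this before committing your stock.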